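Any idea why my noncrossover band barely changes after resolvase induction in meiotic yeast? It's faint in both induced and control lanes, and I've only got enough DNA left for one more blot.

My best bet is that the result is real. Most meiotic noncrossovers form by synthesis-dependent strand annealing, without a resolvase, while the joint molecules that accumulate in an ndt80Δ arrest resolve mainly into crossovers when Cdc5 or Ndt80 activates MutLγ. Noncrossover bands are also normally faint, because the assay detects only events that convert the diagnostic site. You'd expect both products mainly when Mus81 or Yen1 does the cutting, as in mlh3Δ or cells lacking Sgs1 throughout meiosis.

Before using any DNA, quantify the crossovers on your existing blot. If they rise while noncrossovers stay flat, induction worked and that explanation fits. If neither rises, suspect poor induction or too few joint molecules. Check the protein by western and meiotic entry by flow cytometry if you saved samples. Either failure calls for a new culture, so keep your DNA.

Another possibility is that the band is too close to background to show a change. Re-expose the membrane to a freshly erased phosphor screen for several days and measure the band as a fraction of lane signal, using identical boxes and local background and checking that the parental bands aren't saturated. If those are weak too, strip and reprobe with fresh probe. Neither step costs any DNA.

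If you induced a nuclease such as Yen1 in ndt80Δ cells, matching lanes can also hide the noncrossovers it makes. Arrested cells keep making breaks, and the nuclease probably cuts young intermediates that would have become noncrossovers anyway. Check whether the control's band rises from the preinduction level. If so, next time stop new breaks once joint molecules have accumulated (Rec104 anchor-away at about 7 h), and induce about an hour later, once background products plateau.

I'd run the last blot only if these checks leave things unclear. Use it for the preinduction sample and the final induced and control samples, plus late wild-type meiotic DNA as a positive control and premeiotic DNA for background, borrowed if necessary. Load equal amounts at the top of your protocol's range, usually a couple of micrograms, and check a little of each digest on a minigel first, since partial digestion can obscure or mimic recombinant bands. Keep the membrane damp so that you can reprobe it.

If the positive control is clear and your band stays flat, report no detectable increase, which alone doesn't establish crossover-specific resolution. If even the control is barely measurable, you'll need a fresh time course and a more sensitive readout, such as an allele-specific PCR assay.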